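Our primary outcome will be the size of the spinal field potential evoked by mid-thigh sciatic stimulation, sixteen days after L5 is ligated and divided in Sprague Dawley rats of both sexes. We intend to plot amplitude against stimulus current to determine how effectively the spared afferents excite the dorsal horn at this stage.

We will count a potential as purely spared input only after excluding L5. In these rats, the divided nerve grows around its ligature and conducts from the sciatic nerve by two weeks, although reaching the paw takes three to four. Day sixteen is therefore late enough for our electrode to recruit it.

Immediately before data collection, the surgeon will release the stump and all new growth and divide them at the original lesion, abolishing evoked L5 responses. Only potentials recorded after this step will enter the primary analysis.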